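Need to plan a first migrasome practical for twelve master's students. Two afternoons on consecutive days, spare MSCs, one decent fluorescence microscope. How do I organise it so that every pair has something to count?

I would have students seed cells on the first afternoon, then fix, stain and image on the second, with a set of your own stained dishes in reserve. Rehearse a week earlier with the same MSCs and timings, because migrasome numbers vary between batches. Keep the best dishes in PBS in the dark at 4 °C, and save enough images for every pair.

Before day one, coat 35 mm glass-bottom dishes with poly-L-lysine at 5 µg/cm² (0.1 ml of 50 µg/ml per cm²), then rinse well. Human MSCs also make migrasomes when their edges retract without migrating, and poly-L-lysine can give more per cell than the usual fibronectin, probably by anchoring fibres better. This may not hold for your cells, so also rehearse with fibronectin (5 µg/cm², an hour at 37 °C) and use whichever gives more.

Give each pair two dishes to seed with early-passage cells at about 1,000 and 3,000 cells per cm², which hedges against counting errors and crowding. Seed a few spares yourself. Use the remaining time to practise scoring your images and agree on a rule, such as round or triangular bodies of 0.5 to 3 µm along retraction fibres or at their tips or junctions.

On day two, after about 24 hours, fix in warm 4% paraformaldehyde for 15 minutes, rinse, and stain with fluorescent wheat germ agglutinin (WGA) at 1 to 2 µg/ml for 10 to 15 minutes. Omit detergent. Demonstrate slow pipetting against the wall with the glass always kept wet, since rough washing easily destroys the fibres.

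The microscope is the bottleneck, so stagger the pairs and allow each 20 minutes, with a 60× oil objective and the exposure preset. Focus at the glass, include each cell's whole perimeter and let the cell bodies saturate so that the fibres show. The first pair can use a reserve dish while the others stain. Aim for 10 to 15 isolated cells per pair, chosen without looking for migrasomes, and count on laptops in Fiji. Have partners score independently, including zeros, then pool migrasomes per cell and the percentage of positive cells.

If the rehearsal gives very few, borrow a reliable producer such as L929 or NRK cells, ideally expressing TSPAN4-GFP, and plate them on 10 µg/ml fibronectin. Coverslips also work if dishes are too expensive, though mounting risks more breakage.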